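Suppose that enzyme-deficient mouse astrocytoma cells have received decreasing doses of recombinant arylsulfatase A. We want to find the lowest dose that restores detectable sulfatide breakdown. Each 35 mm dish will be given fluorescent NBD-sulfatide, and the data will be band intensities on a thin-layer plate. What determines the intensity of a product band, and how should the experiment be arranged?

Let U be the substrate taken up, f the fraction degraded, and r the fraction of product sampled. Band intensity is proportional to U × f × r. Low doses make f small, so we must enlarge U and r.

U depends on the carrier. Sulfatide, like DNA, is anionic, and it probably forms positive, surface-binding complexes with FuGENE HD. Expect this reagent to triple or quadruple U relative to conventional albumin loading. Hence each dish receives 5 nmol NBD-sulfatide, first dissolved in 1.5 µL methanol and then mixed with 1.5 µL FuGENE HD. Allow 6 hours at 37 °C, followed by a wash and an 18-hour chase. Support for that multiplier is slim, so verify it against albumin, normalizing to protein.

The factor r depends on where products end up. Because they are mostly exported, sampling only cells makes r small. We therefore recover the chase medium's lipids on C18 and run those on the plate beside standards.

Finally, untreated deficient cells have f near zero. The dose we seek is the lowest whose NBD-galactosylceramide and downstream products reproducibly exceed that baseline.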